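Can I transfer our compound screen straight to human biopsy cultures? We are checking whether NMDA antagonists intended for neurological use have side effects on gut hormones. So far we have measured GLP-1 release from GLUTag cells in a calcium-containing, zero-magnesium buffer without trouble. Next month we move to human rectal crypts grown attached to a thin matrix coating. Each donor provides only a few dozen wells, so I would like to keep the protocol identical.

Use 1.2 mM Mg²⁺ in all washes, and keep it during compound exposure until you have shown that these crypts stay attached with less. Established primary crypts can rapidly let go of the plate in a Mg²⁺-free buffer that suits GLUTag cells. The likely explanation is that integrins require Mg²⁺ and calcium replaces it poorly.

In a safety screen, this could produce a false alarm. Release is 100 × supernatant / (supernatant + lysate), so losing half the lysate nearly doubles a low percentage. The concern comes from unquantified experience in a single laboratory, and neither a threshold nor these workarounds have been validated for your material. I would proceed as follows.

1. Spend your first wells comparing 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺, reproducing the screen's full duration and every pipetting step.

2. Photograph identical fields at the start and finish, and count the attached crypts. Also assess LDH leakage, unstimulated release and responsiveness to forskolin/IBMX. Screen at the lowest concentration that matches 1.2 mM on all four.

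3. Should every reduction fail, keep 1.2 mM and try a modest rise in KCl to relieve the block. Give control wells the same KCl, because depolarization is itself a stimulus. Fully Mg²⁺-free work can remain in GLUTag cells once you have verified their receptor subunits.

4. Test each antagonist by itself and with agonist plus glycine. Try glycine at both 10 µM and a 300 µM supplement, and look for increases as well as decreases.

5. Inspect attachment for every donor and centrifuge the collected buffer before assay. Question any hit accompanied by bare patches or reduced total GLP-1.

6. Report the Mg²⁺ concentration alongside negative findings. Many channels remain blocked at rest, so an inactive compound has not necessarily been cleared.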